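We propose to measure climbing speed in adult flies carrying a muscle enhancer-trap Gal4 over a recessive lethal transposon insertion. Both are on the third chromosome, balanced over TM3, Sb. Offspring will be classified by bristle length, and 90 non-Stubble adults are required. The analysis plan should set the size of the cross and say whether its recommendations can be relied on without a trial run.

**What holds without a trial.** Segregation and the death of balancer homozygotes give one third non-Stubble adults, provided that the remaining classes survive equally. On that assumption, the chance of finding none among n adults is (2/3)^n.

**What needs a trial.** The resulting estimate of 270 offspring cannot be trusted yet, because a driver chromosome may act as a mutant. The known example is on the second chromosome: 109-30-Gal4, inserted in *sickie*, fails to complement lethal sick^NP0608, so few or no adults carry both. The account of it is brief and does not establish how our lines will behave.

**Procedure.** We will identify the driver's host gene, by splinkerette PCR if necessary, and see whether the other insertion affects it. Whatever the location, we will score a small cross, counting enough adults to make (2/3)^n small, and examine the non-Stubble flies.

**Sizing rule.** A fraction near one third will justify about 270 offspring. A clearly lower fraction p, with healthy survivors, will require 90/p. Absence will require a new design. Bulk rearing will wait for this count.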